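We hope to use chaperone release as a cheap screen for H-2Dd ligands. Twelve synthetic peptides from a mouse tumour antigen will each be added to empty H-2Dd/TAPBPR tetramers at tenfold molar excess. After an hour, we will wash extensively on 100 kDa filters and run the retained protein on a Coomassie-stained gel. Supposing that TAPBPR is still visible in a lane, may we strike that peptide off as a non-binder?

Your screen takes one early snapshot of a displacement and reads it as a measure of affinity. That works only if good ligands have finished by then. When the departing protein itself makes the site less receptive, a strong ligand that is still working its way in can look just like one that never will.

TAPBPR spreads the H-2Dd groove and cuts peptide affinity roughly a hundredfold, and your filter removes only the chaperone that has been released. The error therefore runs towards false negatives. You could reject all twelve peptides, including the best epitope.

So no, you may not. Even a high-affinity peptide leaves TAPBPR on H-2Dd after one hour and exhaustive washing, which is why tetramers made that way have about a 2.5-fold higher staining EC50.

Keep the tenfold excess, but incubate overnight at 4 °C before washing with about 1,000 volumes of PBS. Include a no-peptide lane and a known binder. The band at 45–50 kDa should remain in the first and vanish from the second. Score candidates that clear it as binders. For any that don't, extend the loading and test binding independently before crossing them off.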